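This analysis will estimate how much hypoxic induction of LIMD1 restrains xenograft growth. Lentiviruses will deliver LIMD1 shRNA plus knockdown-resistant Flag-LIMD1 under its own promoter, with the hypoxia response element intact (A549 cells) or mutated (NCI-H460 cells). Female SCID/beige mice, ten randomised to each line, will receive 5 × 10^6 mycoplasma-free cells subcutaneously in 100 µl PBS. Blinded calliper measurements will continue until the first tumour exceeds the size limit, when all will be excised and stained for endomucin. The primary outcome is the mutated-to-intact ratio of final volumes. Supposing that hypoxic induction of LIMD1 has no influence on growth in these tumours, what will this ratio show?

The ratio should be 1 under your supposition only if the two arms would otherwise grow alike. Here the intact element is in A549 and the mutated element is in NCI-H460, so you are also comparing two unrelated lung cancer lines. They differ in genetic background, proliferation rate, lag before establishment and ability to recruit vessels. Randomising the mice and blinding the measurements cannot separate any of that from the promoter mutation.

For this to be harmless, the difference between the lines would have to be small beside the LIMD1 effect you hope to measure. That is very unlikely. H460 characteristically forms fast-growing xenografts, often reaching size limits in around three weeks, whereas A549 establishes slowly and commonly takes several weeks longer. As a rough illustration, volume doubling times of four and eight days would give a fourfold difference over sixteen days from equal starting volumes. Your stopping rule means that an H460 tumour will almost certainly end the experiment while the A549 tumours are still small.

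That bias runs in the direction your hypothesis predicts, since larger mutant tumours would look like the loss of a growth restraint. Endomucin staining would not resolve it, because vessel density also depends on the cell line and on tumour size.

Expect a ratio well above 1, probably severalfold, even if hypoxic induction of LIMD1 does nothing. The exact value cannot be predicted, but it will mainly reflect H460 outgrowing A549. To estimate the effect you want, put both the intact and mutated constructs into the same parental line, using pooled transductants with comparable knockdown and normoxic Flag-LIMD1 levels, and confirm that only the intact version responds to hypoxia. If you want both backgrounds, run four groups and calculate the ratio within each line, each with its own endpoint.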